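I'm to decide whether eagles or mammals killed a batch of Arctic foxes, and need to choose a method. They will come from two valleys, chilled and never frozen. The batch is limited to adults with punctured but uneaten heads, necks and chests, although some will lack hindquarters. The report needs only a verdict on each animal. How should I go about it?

Freezing artefacts can mimic bruising, but these bodies won't have been frozen.

More to the point, something has fed between death and examination, and a diagnosis can fail when later damage removes the original injury. In stripped foxes, that hides eagle kills, and feathers in the mouth, presumably from biting back, may be the only clue left.

But for that to happen, the wounded tissue has to be gone. Every fox in my batch retains its punctured forequarters, so I can read the injuries directly.

An ordinary necropsy will do. I'll skin the head, neck and shoulders and look for hemorrhage around each puncture. Talon wounds that bled mean an eagle, whether or not the skull is pierced, and paired canine marks with crushing and bleeding point to a mammal.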